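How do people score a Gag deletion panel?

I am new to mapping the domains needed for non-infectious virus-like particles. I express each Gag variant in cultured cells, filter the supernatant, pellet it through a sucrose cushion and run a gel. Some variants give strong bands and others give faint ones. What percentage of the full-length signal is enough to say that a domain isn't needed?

**Best answer:** Gag can reach the pellet in abundance without having formed a recognizable particle, probably because cells shed it on bits of membrane. No percentage is therefore enough. The evidence for this is narrow, but a gel cannot tell you whether your variant is affected.

Keep the number, computed as 100 × (variant pellet/lysate) / (full-length pellet/lysate) with a single detection method, as a measure of pelletable Gag release. To score assembly, use thin-section electron microscopy on cells fixed at harvest, around 48 hours. Include the strong variants, full-length Gag and a vector-only control, and repeat the transfection.

Call a domain dispensable only when its deletion gives both a band and spherical buds and free particles resembling the control. A band accompanied only by thick, dark stretches of membrane suggests faulty assembly, which you should check by imaging the pellet. Among the faint variants, look for particles stuck at the surface or inside cells, which suggest scission or targeting trouble, respectively. Limit any conclusion to your expression system, and remember that deletions can misfold.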